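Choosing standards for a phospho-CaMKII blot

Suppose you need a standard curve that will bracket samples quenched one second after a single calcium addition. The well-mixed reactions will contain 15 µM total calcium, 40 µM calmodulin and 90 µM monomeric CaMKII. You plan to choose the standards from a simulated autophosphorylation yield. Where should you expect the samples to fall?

1. Plan for low yields. Treating calmodulin loading as equilibrated, with only the full form binding kinase, can predict about 100 times more product than lobe-resolved kinetics.
2. Simulate zero, one or two ions per lobe by mass action, both free and kinase-bound, conserving calcium because the dose is finite.
3. Let pairs phosphorylate at about 1 per second with full calmodulin and 10 to 20 times slower with one loaded lobe, since both contribute.
4. Center the standards on that yield, then adjust them with a pilot blot, because absolute predictions need measurement.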